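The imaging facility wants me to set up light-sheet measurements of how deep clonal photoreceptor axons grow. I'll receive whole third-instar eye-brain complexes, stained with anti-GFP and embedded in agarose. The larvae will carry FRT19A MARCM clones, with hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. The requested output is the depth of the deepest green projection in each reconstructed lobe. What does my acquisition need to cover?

A tight volume around the lobe would save disk space, but I would have no way to establish that the deepest projection belongs to a clone. With this genotype and stain, Bolwig's nerve carries GFP signal although Tub-Gal80 is present. That signal is in the specimen, so it comes along to the light-sheet microscope. Since the nerve extends beyond the lamina, I could report a deep terminal for a lobe whose clonal axons all stop in the lamina, or for one with no clone.

So my volume has to take in the eye-antennal disc and optic stalk as well. In each reconstruction, I'll start by annotating the nerve, looking for a tract that approaches from the mouth hook end, passes over the disc with no cell bodies of its own there, and enters the stalk. Its staining won't count against specimen quality.

Then I'll trace forward from GFP-positive cell bodies in the disc and measure only those endings. I'll report the deepest traced axon per lobe, and enter "no scorable clonal axon" wherever the nerve is the only green structure.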